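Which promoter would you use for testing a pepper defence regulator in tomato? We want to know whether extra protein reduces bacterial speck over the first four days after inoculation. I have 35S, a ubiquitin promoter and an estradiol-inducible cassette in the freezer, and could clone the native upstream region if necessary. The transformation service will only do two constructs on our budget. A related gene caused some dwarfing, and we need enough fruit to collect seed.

I would use the estradiol-inducible cassette and 35S, with the same small tag on both.

1. Make the inducible construct your main experiment. Plants can regenerate and set seed with little extra protein, and four days is a manageable induction window. Start with a spray of 20 to 50 µM estradiol plus 0.01% Silwet L-77, 24 hours before inoculation, and repeat every two days. Check by western blot that protein persists to day four, since uptake can be patchy.
2. Use 35S as an independent test that needs no inducer. Ask for about ten events per construct and keep two or three fertile, moderate expressers, because the strongest are likeliest to be dwarfed.

Ubiquitin is a good substitute if 35S tends to silence in your hands, but it can also cause dwarfing. The native region is only worth cloning if you want to study natural regulation, as it may give little extra protein.

Count bacteria on days zero, two and four as well as scoring specks. Include solvent-treated transgenics and estradiol-treated non-transgenic siblings, and use a cultivar without Pto resistance, such as Moneymaker. Blot infected and mock leaves of the 35S lines on day one and at each count, since Pseudomonas can shift 35S output either way. This varies between labs and may not affect your tomatoes, but a drop could hide real protection. Check the tomato counterpart's transcript in infected siblings too, as its induction could narrow your lines' advantage.

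Before paying, express both constructs transiently in Nicotiana benthamiana. If the protein kills the tissue, drop 35S and spend that slot on more inducible events.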